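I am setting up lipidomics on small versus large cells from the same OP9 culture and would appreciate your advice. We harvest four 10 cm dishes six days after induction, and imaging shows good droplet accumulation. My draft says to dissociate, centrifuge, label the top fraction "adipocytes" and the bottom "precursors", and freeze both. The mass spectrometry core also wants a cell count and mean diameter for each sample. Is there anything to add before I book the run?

Please hold off on those labels until you have seen what each fraction contains. Your "precursor" tube will probably hold the adipocytes as well. For this line and timing, anticipate early through mature cells sedimenting together, covering roughly 7–40 µm, with a good number past 35 µm. There may be no top layer at all. Other cultures, including human marrow stroma, C3H10T1/2 and mouse ear mesenchyme, can give one, for reasons still unclear.

Use one dish as a rehearsal. Withdraw an evenly mixed aliquot as a baseline, then centrifuge what remains gently. Retain all of it, and look for nucleated, fat-laden cells at the surface, in the supernatant and in the sediment.

Next, make diameter histograms for the baseline and sediment, scaled to total cell numbers, and compare the tails above 30 µm. This matters because OP9 settling is known only qualitatively. If the tail has shrunk, search the upper material for those cells and for released lipid, a sign of damage. A different line, longer induction or denser buffer would need its own rehearsal.

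When classifying cells, read droplet morphology alongside diameter. Neutral lipid staining is common in small cells and cannot define your groups.

A floating layer, if you get one, can be drawn off and washed, though it may omit some adipocytes. Since your question requires defined sizes, plan on gentle size sorting regardless. I suggest a deterministic lateral displacement chip, whose rows of posts push large cells toward their own outlet with losses below roughly one in ten. Fluorescence sorting could sacrifice about half of them at just 10 psi.

Start from a 42 µm gap and a one-fifteenth shift per row, which should divide OP9 cells at around 19 µm, and calibrate it with your culture. Load a filtered, stirred suspension. Afterward, undo the approximately fortyfold dilution with a soft spin, then count and measure both outputs before freezing them.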